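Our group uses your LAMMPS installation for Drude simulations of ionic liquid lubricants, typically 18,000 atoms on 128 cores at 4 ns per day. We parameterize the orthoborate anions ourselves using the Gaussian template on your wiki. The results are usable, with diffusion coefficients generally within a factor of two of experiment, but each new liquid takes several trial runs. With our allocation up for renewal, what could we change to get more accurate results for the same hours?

The best return is probably in the anion parameters, paid for by replacing full-size trials with smaller ones. A factor of two in diffusion is respectable for these viscous liquids, and longer runs won't remove a systematic error.

Treat the Gaussian template as a starting point. ESP fits determine buried boron charges poorly, so use restrained fits with equivalent atoms constrained, over several conformers where relevant. Check the ring geometry and torsions against quantum calculations. Then check that the Lennard-Jones attraction is scaled down when Drudes are added, since double-counted induction slows the liquid. If you use predicted scaling factors, test a few with SAPT. Fit one shared orthoborate parameter set, keeping one or two liquids aside for validation.

Your existing results can show where to start. Consistently slow diffusion suggests too much cohesion, while errors in both directions suggest inconsistent charges or poor sampling. Check that the mean squared displacement reaches a log-log slope near one, and that the experimental samples were dry, because water speeds diffusion. If a slow liquid also shows more close anion-anion contacts with Drudes than without, try atomic dipole moment corrected Hirshfeld (ADCH) charges from Multiwfn, which avoid the ESP fit. They may not be better for orthoborates, so change only the anion charges and recheck contacts, density and diffusion.

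For trials, use 6,000 to 9,000 atoms, screening density over 2 to 3 ns before testing diffusion at 350 to 375 K, or the highest temperature with measurements. Keep the large box for final results, confined films and long-chain cations. Use three independent runs for error bars and apply the Yeh-Hummer finite-size correction.

Before renewing, benchmark 32, 64 and 128 cores. You currently spend about 770 core-hours per nanosecond with only 140 atoms per core, so two 64-core jobs will probably deliver more sampling. Try a 1 fs step if yours is shorter, with Drudes near 1 K, and use fix tgnh-style temperature grouping (tgnvt/drude or tgnpt/drude) if the build includes it, since ordinary dual thermostats can distort diffusion. The benchmark figures will also strengthen your application.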